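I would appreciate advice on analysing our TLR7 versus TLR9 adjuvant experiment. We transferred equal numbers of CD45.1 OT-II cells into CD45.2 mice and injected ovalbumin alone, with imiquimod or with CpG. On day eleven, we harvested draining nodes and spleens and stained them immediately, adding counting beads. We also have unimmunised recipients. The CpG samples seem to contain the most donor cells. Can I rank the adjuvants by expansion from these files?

Yes, you can rank them from the counts. Extra controls are needed when agonists sit in a dish with GM-CSF dendritic cells, where nitric oxide and prostaglandin E2 together mask T cell stimulation. Your cells expanded in the animal and were stained without culture, so you have already measured the outcome that those dishes try to predict. There is no need for groups given L-NMMA and indomethacin.

Gate on live, single CD4 cells carrying CD45.1. For each organ, divide donor events by bead events, multiply by beads added, and correct for the fraction of the organ stained. Use absolute numbers, because adjuvants enlarge lymph nodes and can make percentages misleading.

Check engraftment in the unimmunised recipients, then express each adjuvant group relative to ovalbumin alone. Compare log-transformed counts with each mouse as one replicate, and give confidence intervals. Day eleven is a suitable time, since differences can be invisible as early as day four. If CpG remains clearly ahead, report that it gave greater expansion at these doses and by this route.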